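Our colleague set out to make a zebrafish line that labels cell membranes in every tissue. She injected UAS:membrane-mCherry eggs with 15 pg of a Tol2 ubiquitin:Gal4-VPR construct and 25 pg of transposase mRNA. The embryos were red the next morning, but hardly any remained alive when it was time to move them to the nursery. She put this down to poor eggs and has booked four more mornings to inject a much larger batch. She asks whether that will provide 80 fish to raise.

Replace Gal4-VPR with QF-VPR, preferably under a heat-shock promoter for the line, and postpone the large batch. Near-total loss is the expected outcome of sustained, ubiquitous Gal4-VPR at this dose, even in good eggs. QF-VPR spares most embryos under the same conditions, implicating the DNA-binding portion of Gal4. QF's old reputation for toxicity is largely due to a middle domain that QF-VPR lacks.

First, she should pair the new driver with a QUAS membrane reporter. If the UAS stock is indispensable, she can test inducible or tissue-specific Gal4, or far less plasmid, although no ubiquitous dose is known to be safe. The milder KalTA4 is not a dependable escape when expressed everywhere.

Second, she should titrate the plasmid at 1, 3, 7.5 and 15 pg, always with transposase, since expression without integration is probably too brief and sparse to reveal harm. Each condition needs about 100 embryos spread over three clutches, classed as normal, deformed or dead through day five. This matters because the ranking comes from one group, and local thresholds may vary.

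Third, she should give some siblings transposase only, and others transposase with a frameshifted driver. If both thrive while a small group given her original mix dies, the protein is responsible and the eggs are cleared.

Fourth, she should divide 80 by the proportion of injected embryos that are healthy and red. A proportion of one half would mean 160 injections, or 200 with some to spare. A proportion near zero calls for another design, as the stragglers probably make little driver.

Fifth, she should raise founders carrying the inducible construct, beginning induction tests with one hour at 37°C from day two. Even QF-VPR is harmful at high levels, and ubiquitous lines can be elusive and weak.

Finally, she should verify bright membrane labeling in the survivors and their progeny before keeping any line.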